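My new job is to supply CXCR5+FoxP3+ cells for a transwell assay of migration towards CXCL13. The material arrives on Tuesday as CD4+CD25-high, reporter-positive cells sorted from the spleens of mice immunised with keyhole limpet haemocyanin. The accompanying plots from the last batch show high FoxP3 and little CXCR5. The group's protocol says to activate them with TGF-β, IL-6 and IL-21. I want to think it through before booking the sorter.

Seeing IL-6 and IL-21 in a protocol for FoxP3+ cells makes me ask where the FoxP3 came from. When it has been induced in a dish from naive mouse CD4 cells, these cytokines erode it, and the CXCR5+ cells that emerge are mostly FoxP3-negative. With naive cells I would use a single 3.5-day culture containing just TGF-β, anti-IFN-γ and anti-IL-4, and leave their IL-2 alone.

Tuesday's cells come out of immunised animals already expressing FoxP3. Tregs of that kind hold on to it in IL-6 and IL-21 with TGF-β, and they gain CXCR5. The concern does not apply, so I will follow the group's protocol.

First, I will count the cells, check viability and stain a small sample for CXCR5 and intracellular FoxP3. That records the starting purity and gives me a baseline.

Second, I will plate them in complete RPMI on anti-CD3 and anti-CD28, and add TGF-β, IL-6 and IL-21 at the group's usual doses. One well will go without the two interleukins so that I can see what they contribute.

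Third, I will stain a spare well as the scheduled harvest approaches, using a fluorescence-minus-one control to place the CXCR5 gate. I have no firm yield to plan around, so this count will tell me how many transwells I can fill.

Fourth, I will sort live cells positive for CXCR5 and the reporter. I will fix a few and stain FoxP3 itself, since a reporter can linger after the protein has gone. I will also look at Bcl6, PD-1 and GITR before describing the cells as Tfr-like.

Finally, I will wash and rest the sorted cells, load equal numbers into the upper chambers, and count how many cross towards CXCL13 and towards medium alone. Nothing in the protocol needs changing, and I can book the sorter.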